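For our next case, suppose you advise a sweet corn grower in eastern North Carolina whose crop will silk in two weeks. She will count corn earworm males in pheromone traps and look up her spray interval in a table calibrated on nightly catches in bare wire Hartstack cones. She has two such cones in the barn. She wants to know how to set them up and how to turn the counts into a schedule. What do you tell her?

You may remember that a trap's shade matters to these moths, night fliers though they are. At corn and sorghum edges in North Carolina, wrapping the cone and collector in white cheesecloth raises the catch. That is worth pursuing when your work is limited by how many males you can get.

But look at where her numbers are going. Her table was calibrated on bare wire. Whatever fraction of the moths a bare cone misses is already built into its thresholds, so the ordinary trap gives exactly the number she needs.

Could she wrap the traps and divide by something? She wouldn't know what to divide by. The increase can be about 1.4-fold, 1.8-fold or fivefold, and we can't yet say what decides it. Reading a wrapped trap against her table could have her spraying more often than the crop requires.

So take her through the normal routine. First, she checks the cones and collectors for holes and makes sure that they fit together snugly. Second, she puts them at the field edge before silking, at the height and spacing that her table's instructions specify. Third, she baits them with the specified lure and replaces it on schedule. Fourth, she empties them at the recommended interval, counting only corn earworm males.

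Fifth, she divides the total by the number of traps and by the number of nights since the last check. If two traps were to hold 36 males after three nights, that would be six per trap per night. Finally, she finds that rate in the table, follows the interval it gives within the limits of the product label, and updates the rate at every check through silking.

Tell her to use the two cones bare and read the table as written.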